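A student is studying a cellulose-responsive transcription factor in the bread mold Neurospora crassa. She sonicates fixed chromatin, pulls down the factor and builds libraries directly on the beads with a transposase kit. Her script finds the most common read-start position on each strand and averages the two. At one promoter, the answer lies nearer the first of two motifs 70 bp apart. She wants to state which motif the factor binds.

A hasty report would name the first motif, although the averaged peaks may not flank the protein at all.

**1. Why might the average mislead?**

It assumes that forward reads start left of the crosslink and reverse reads start right of it, as sonicated ends do. On-bead tagmentation sends both strands' starts to either side and can favor longer inserts, giving poorer localization.

**2. How can she tell whether this happened?**

Evidence is limited to a few factors, so she should examine strong, lone motifs in 200 bp and 2 kb windows. After subtracting background, she divides forward-left plus reverse-right counts by all ends. A ratio near 1 shows separation, and 0.5 shows total mixing.

**3. What should she do to identify the motif?**

She should repeat the ChIP with short, consistent fragments and ligate the adapters. That means eluting, reversing crosslinks, purifying, end-repairing, A-tailing, using T4 DNA ligase and indexing. She removes dimers, keeps short inserts, sequences paired-end and then averages the modes. She names a motif only if replicate agreement and summit-to-motif distances support a tolerance below 70 bp.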